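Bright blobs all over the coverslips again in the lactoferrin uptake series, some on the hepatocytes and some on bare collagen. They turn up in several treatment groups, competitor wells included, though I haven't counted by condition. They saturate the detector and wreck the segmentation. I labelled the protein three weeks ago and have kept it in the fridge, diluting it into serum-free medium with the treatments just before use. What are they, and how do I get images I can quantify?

My best bet is aggregates of labelled lactoferrin that formed in the fridge, since they also sit on bare collagen. Spin the stock at 16,000 to 20,000 g for 15 minutes at 4 °C before each experiment, take the upper supernatant and recheck its concentration.

They could also form on dilution, particularly if a competitor is a polyanion such as heparin, whose long chains can cluster a cationic protein when the protein is in excess. Microbial growth is less likely, but discard the stock if you see rods or budding shapes.

To tell these apart, incubate cell-free collagen coverslips with unspun stock, spun stock, and spun stock plus each treatment, all in your usual medium. If spinning cures it, storage was the problem. If blobs return with one treatment, vary its concentration and dilute both components separately before mixing. For heparin, try going up to at least one chain per protein, or use short fragments. Cells may endocytose the clusters, so affected wells could show increased uptake even after masking. If blobs return everywhere, add 0.1 to 0.5% BSA to the medium.

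Should they persist, relabel at one or two dyes per protein, clean up by size exclusion and freeze single-use aliquots at −80 °C.

Set exposure on genuine endosomal signal, and segment cells using a separate channel, such as phalloidin. Include unlabelled cells, because hepatocytes autofluoresce. You may rescue existing images by masking saturated objects plus a margin, using one rule throughout and checking that the excluded area is similar across conditions.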